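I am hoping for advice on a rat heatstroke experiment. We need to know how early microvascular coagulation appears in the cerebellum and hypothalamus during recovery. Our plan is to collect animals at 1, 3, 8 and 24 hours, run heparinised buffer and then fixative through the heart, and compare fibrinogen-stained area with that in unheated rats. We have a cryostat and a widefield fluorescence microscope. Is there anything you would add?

A perfused section shows only the clots that held on while the vessels were flushed. Newly formed coagula can be free-moving and short-lived, so your series would probably place onset late, however well matched the controls.

Add heated and unheated rats at every time point that receive neither heparin nor perfusion. Live cortical imaging would not cover your regions, so use immersion fixation.

1. Decapitate under deep anaesthesia, then remove and bisect the brain immediately.
2. Fix it in cold 4% paraformaldehyde for roughly 24 hours, then cryoprotect.
3. Count distinct aggregates positive for platelets or a fibrin-specific marker. Total fibrinogen area would include ordinary plasma.
4. Derive thresholds from the unheated, unperfused rats, matching the interval between death and fixation to account for post-mortem clots.
5. Test each preparation against its own controls, with one value per rat.

An early rise confined to unperfused brains points to washout. Report it separately from the first deposits surviving perfusion. This approach is reasoned from limited mouse evidence, so pilot it, checking that fixative adequately penetrates the larger rat brain.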